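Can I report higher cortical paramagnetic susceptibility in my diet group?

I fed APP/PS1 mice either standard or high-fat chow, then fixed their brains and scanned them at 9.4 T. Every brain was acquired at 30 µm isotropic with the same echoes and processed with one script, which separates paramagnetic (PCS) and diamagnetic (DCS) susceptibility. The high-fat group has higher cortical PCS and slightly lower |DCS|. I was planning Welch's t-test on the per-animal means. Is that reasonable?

Yes, go ahead. Your pattern would need another look if the high-fat brains had been scanned with larger voxels. In fixed amyloid-bearing cortex, running DECOMPOSE-QSM on coarser data can raise PCS while lowering |DCS|, so identical tissue appears to contain more iron. You acquired every brain at 30 µm and reconstructed them alike, so there is no resolution difference to produce your result.

Draw the cortical regions by one rule, preferably blind to diet, and exclude vessels and artifacts. Take one mean PCS and one mean |DCS| per mouse. Run Welch's test as planned, and report each group difference with its confidence interval. Give net susceptibility and the diamagnetic fraction, |DCS|/(|DCS| + PCS), alongside them so that readers can see the balance of the components. State the voxel size in your methods.

If the interval supports it, you can write that cortical PCS was higher in the high-fat group. That is consistent with more iron, although PCS is not specific to iron, and ferritin staining would help support that interpretation.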